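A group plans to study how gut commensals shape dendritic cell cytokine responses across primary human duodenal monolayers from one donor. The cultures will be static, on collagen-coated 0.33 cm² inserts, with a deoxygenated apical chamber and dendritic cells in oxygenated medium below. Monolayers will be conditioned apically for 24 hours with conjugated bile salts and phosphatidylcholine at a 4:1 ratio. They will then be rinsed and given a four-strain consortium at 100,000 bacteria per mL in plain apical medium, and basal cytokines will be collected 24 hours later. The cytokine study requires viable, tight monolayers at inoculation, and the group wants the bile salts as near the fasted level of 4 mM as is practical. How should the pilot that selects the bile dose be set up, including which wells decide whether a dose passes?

The obvious pilot is a dose series read for barrier integrity and viability. Conjugated bile salts cross membranes poorly, and phosphatidylcholine softens their detergent action, so 4 mM may be tolerated. However, a static 24-hour exposure lacks the flow and much of the mucus of the duodenum, so lower doses are needed too. Apical deoxygenation and dendritic cells could each alter tolerance, making aerobic, epithelium-only wells an unreliable substitute.

Inoculated wells might seem the most realistic judges, since commensals can deconjugate bile salts into more damaging forms. Here, though, the bile is rinsed away before bacteria arrive in plain medium, leaving little substrate. The requirement also applies at inoculation, which bacteria cannot yet have influenced. Later damage from overgrowth could wrongly disqualify a good dose.

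The rinse itself could dislodge weakened cells, so measurements must follow it. Resistance is then also read in the same medium at every dose. Released LDH would be washed away, making live/dead staining with a count of attached cells the better viability measure.

An apical rinse does not remove bile that has reached the basal chamber. Duodenum has little active bile salt uptake, so passage across a tight layer should be small. Still, with illustrative volumes of 200 µL above and 600 µL below, 1% passage gives 4,000 µM × 0.01 × 200/600, or about 13 µM. An effect on dendritic cell cytokines is therefore a risk, though a separate matter from monolayer tolerance.

The pilot should test 0, 1, 2, 3 and 4 mM bile salts at the fixed 4:1 ratio, with three inserts per dose in two independent runs, using the deoxygenated apical chamber and dendritic cells below. The deciding wells are bacteria-free inserts, conditioned for 24 hours, rinsed and read when inoculation would occur. Reasonable preset criteria are resistance at least 80% of the bile-free control, viable cell counts at least 90% of it, and no meaningful rise in tracer flux. The highest dose passing both runs is selected.

A passing dose of 2 to 4 mM is expected, with moderate confidence. As one precaution, the cytokine study should include bile-conditioned, uninoculated wells to reveal effects of bile alone.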